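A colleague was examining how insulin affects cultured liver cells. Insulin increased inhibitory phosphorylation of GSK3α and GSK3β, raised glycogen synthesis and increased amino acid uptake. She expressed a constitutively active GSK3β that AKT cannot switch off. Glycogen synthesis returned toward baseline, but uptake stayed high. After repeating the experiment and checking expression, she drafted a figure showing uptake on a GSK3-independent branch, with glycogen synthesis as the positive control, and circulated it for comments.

Results like these can appear whenever a hormone inhibits two related kinases and the experimenter reactivates just one. GSK3α was still inhibited in her cells, so any response governed mainly by it would persist. The glycogen control vouches only for GSK3β. Her caption should say that active GSK3β was insufficient to reverse uptake, and the figure should leave family involvement open.

Her priority is to deplete GSK3α and GSK3β separately without insulin, confirm that the partner is untouched, and compare both readouts. Increased uptake after GSK3α depletion would point to divided roles. If neither depletion matters, she should combine them.

She should also see whether two unrelated inhibitors of both isoforms raise uptake, and whether depleting the insulin receptor or AKT weakens insulin's effect. AKT has many substrates, so that result alone would not implicate GSK3.

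If everything agrees, GSK3α is the likely mediator, and she can test its active form under insulin. Her separate branch becomes credible if verified inhibition of both leaves uptake unchanged or reactivating both fails to reverse it.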